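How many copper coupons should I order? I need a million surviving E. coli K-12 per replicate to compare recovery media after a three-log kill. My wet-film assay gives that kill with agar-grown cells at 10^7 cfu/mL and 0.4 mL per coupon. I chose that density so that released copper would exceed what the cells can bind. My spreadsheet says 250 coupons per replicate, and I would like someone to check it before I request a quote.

You may need only three per replicate, plus controls and spares. Your order is large because of the density ceiling. A binding budget treats the metal like a fixed dose, but the log reduction on copper appears to stay about level from 10^5 up to 10^9 cfu/mL.

Use coupons = survivors needed / (density × volume × 10^(−R)), where R is log10(control count / copper count). At 10^9 cfu/mL and R = 3, each should yield 400,000 survivors, so round 2.5 up to three.

Get the extra biomass from more agar plates and leave the contact time alone. Those choices affect R far more than density does. Moving to liquid culture would make the cells harder to kill and require a new time course.

Buy a pilot batch first, because the evidence is narrow and experience across labs is mixed. Expose 10^7, 10^8 and 10^9 cfu/mL in parallel, all in 1/500 nutrient broth, using three independent cultures. Fit R against log10 density and see whether the slope's confidence interval allows a change that would affect your plans. Also budget for R shifting about a log between runs, which could mean 25 coupons.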